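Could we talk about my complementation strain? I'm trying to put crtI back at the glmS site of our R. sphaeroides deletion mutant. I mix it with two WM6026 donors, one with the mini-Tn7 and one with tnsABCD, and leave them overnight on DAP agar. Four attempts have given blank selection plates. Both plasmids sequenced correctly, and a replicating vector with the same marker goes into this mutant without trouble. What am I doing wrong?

Probably nothing. Your replicating vector shows that transfer works, but Tn7 needs two plasmids in one cell plus transposition, and in R. sphaeroides this mating can yield nothing. Add a fourth strain, WM6026 carrying the conjugal helper pEVS104. It improves recovery even though your donors already carry RP4, for unclear reasons. Run your construct and empty mini-Tn7 into both mutant and wild type, with Pseudomonas putida as a control.

- If only Pseudomonas works, transient transposase expression is probably limiting. Pre-express tnsABCD in your mutant from a pBBR1 plasmid with another marker, mate, then cure it by unselected growth. Also pool several matings, plate everything, check the glmS attachment site and use the lowest antibiotic dose that stops the recipient, since single copies give less resistance.
- If nothing works, remake both donors, since sequencing doesn't test transfer.
- If only empty vector works in Rhodobacter, weaken the crtI promoter.

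Incubate for a week in darkness, because light plus oxygen kills carotenoid-deficient cells. Your fallback is pK18mobsacB exchange, or simply crtI on that replicating vector.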